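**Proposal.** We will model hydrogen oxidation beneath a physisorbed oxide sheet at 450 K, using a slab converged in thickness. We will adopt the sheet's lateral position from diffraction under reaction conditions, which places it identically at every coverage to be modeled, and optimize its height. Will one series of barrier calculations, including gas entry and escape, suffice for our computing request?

**Review.** Slab thickness often inflates such budgets, but yours is already converged.

The weak attachment made me pause. When nobody knows where a cover sits during reaction, fixing it imposes a guess. For bilayer silica on ruthenium, that guess can change a barrier by about 0.7 eV, probably by displacing ring centers from the transition state. Both relaxed and laterally pinned series are then needed, roughly doubling the cost.

That problem requires an unknown position, however, and yours is measured under working conditions across the relevant coverages. Request time for one series. Keep the sheet's x and y at the measured values, let z relax as proposed, and take those barriers into a single kinetic model.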